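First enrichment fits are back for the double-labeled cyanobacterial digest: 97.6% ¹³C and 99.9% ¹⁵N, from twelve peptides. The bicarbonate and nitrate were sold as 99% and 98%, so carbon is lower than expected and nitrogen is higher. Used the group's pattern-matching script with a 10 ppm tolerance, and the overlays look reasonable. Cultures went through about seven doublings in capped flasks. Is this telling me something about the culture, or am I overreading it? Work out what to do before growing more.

I'm probably overreading the split. Getting 99.9% from 98% nitrate is implausible, and 10 ppm cannot distinguish the labels' 6.3 mDa difference, so the fit can trade one against the other. Before growing more, I'll do the following:

1. Check the script's masses against emass, since MATLAB's isotopicdist, if it uses that, can be several ppm off near full enrichment. Then refit both labels at 1 ppm, if calibration allows.
2. Check the nitrate certificate, since 98% may be a minimum, and refit with nitrogen fixed there. At 98%, carbon should rise to roughly 98.1%, leaving a small shortfall.
3. Look for separate unlabeled envelopes. Seven doublings leaves about 0.8% inoculum, which I should fit separately.
4. Measure each label directly from immonium ion fine structure at 60,000 resolution or better.

If carbon stays low, I'll suspect unlabeled carbonate in the medium or atmospheric CO₂, and use fresh, carbonate-free medium, tighter seals and a labeled preculture. If about 98% suits the experiment, the culture needs no changes.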